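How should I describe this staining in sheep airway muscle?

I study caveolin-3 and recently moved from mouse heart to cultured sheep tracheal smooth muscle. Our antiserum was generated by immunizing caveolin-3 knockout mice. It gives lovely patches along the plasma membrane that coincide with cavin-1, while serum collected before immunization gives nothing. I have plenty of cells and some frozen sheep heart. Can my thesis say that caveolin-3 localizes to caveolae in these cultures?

Not yet, because you first need to know which caveolins these cultures make. Caveolin-1 is common in smooth muscle and would also coincide with cavin-1. Although the immunized mice expressed it, they could still have made antibodies that bind it, and their tolerance says even less about the sheep version. Those antibodies would appear only after immunization, so your blank control does not exclude them.

As a rough linear model, the fraction of signal from your target is T/(T + rP). T and P are the amounts of target and paralog, and r is how well the serum detects the paralog relative to the target. When the target is nearly absent, a poorly recognized paralog can supply practically the whole image.

Begin with blots of your cultures, at the passage you stain, beside the sheep heart. Probe for all three caveolins with antibodies that work in sheep. Put purified standards on every blot, starting around 2–8 ng alongside 25 µg of lysate, and adjust them to span your signals.

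Then establish which band is which in tissue expressing both proteins. In mouse material, the caveolin-3 band should disappear in its knockout. A remaining band that drops in caveolin-1 heterozygotes and disappears in caveolin-1 knockouts is caveolin-1.

Next, stain control sheep cells and cells depleted of each caveolin identically, using knockouts or verified knockdowns. Signal that survives removal of caveolin-3 is not your target, and loss after removing the paralog points to its source. You need this test because the evidence for failed tolerance is narrow and comes from blots, which cannot predict your fixed-cell result.

If you find cross-reaction, adsorb against purified paralog and validate again. The original serum remains useful on blots where the bands separate. If caveolin-3 is undetectable, use cells that express it, although traces may be present in yours.

Meanwhile, write that the antiserum labels cavin-1-positive patches. Should caveolin-3 prove scarce and a recognized paralog plentiful, add that the patches may well represent the paralog.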